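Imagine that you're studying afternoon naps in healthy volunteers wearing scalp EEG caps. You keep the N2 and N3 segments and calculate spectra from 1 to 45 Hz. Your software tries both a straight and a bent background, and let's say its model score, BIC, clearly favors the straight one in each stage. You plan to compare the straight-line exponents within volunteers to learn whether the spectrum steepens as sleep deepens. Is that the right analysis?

Yes, it is. Think about what has to be present for the choice of exponent to cause trouble. With electrodes inside the skull, sleep spectra can have a bend, or knee, that sits lower in N3. A line laid across such a spectrum gets steeper as the bend descends, while the exponent from a knee model stays about level across sleep stages. People fitting knees to those data should compare knee frequencies and show both exponents.

Now look at what you have. BIC weighs how closely a model fits against how many parameters it spends, and it has chosen the straight line in both of your stages. That is just what we expect for N2 and N3 at the scalp. When the straight model wins, you use its exponent.

So keep the fit log10 P(f) = b − χ·log10(f), in which b is the offset and χ the exponent. Subtract each volunteer's N2 exponent from their N3 exponent, carry out your paired test, and read a positive difference as a steeper spectrum in N3.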